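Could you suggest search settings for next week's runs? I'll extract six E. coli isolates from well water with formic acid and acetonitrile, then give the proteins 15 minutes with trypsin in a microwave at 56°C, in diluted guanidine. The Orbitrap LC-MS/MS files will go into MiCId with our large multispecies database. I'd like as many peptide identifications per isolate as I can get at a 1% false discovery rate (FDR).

Allow five missed cleavages. This preparation leaves many peptides with three to five uncut sites, and the customary limit of two never scores them, so its output hides the loss.

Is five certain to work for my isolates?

No particular yield is guaranteed, but two to three times as many peptides is typical for your workflow. Search one representative file at two, three, four and five, keeping 1% FDR and everything else fixed. Go higher if counts are still climbing. Adopt the higher limit if it adds substantially, and otherwise keep two.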